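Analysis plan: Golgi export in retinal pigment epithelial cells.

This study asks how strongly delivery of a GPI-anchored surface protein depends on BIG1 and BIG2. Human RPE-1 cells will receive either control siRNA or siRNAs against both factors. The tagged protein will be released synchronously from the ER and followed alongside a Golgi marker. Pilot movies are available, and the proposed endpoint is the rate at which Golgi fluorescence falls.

Golgi fluorescence falls whether cargo leaves properly sorted or escapes in microtubule-dependent tubules, so decay alone can understate a sorting defect. We will therefore image both groups with and without 10 µM nocodazole, maintained from four hours before release, and confirm that controls still export. We will fit post-peak decay with F(t) = A·exp(−t/τ) + C and compare τ(knockdown)/τ(control) between conditions across independent experiments. A larger ratio in nocodazole will suggest a bypass. Because the evidence comes mainly from HeLa cells, we will also inspect cells with intact microtubules for excess tubules mixing normally separate cargoes.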